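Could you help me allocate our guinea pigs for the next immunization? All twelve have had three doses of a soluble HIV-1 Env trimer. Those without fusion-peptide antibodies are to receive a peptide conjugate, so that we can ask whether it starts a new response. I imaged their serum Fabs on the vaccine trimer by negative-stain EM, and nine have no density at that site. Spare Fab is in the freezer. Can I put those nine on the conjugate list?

Hold the allocation until you have mapped all twelve on a second trimer. The vaccine trimer can leave existing fusion-peptide antibodies unseen, probably because they are subdominant. You could then credit the conjugate with starting a response that it merely boosted.

Find a stable, native-like Env from a related strain these animals have never encountered. It should share the fusion peptide and bind their sera in ELISA. For every guinea pig, set up one tube with this probe and another with the vaccine trimer, each containing 15 µg trimer and 0.5–1 mg Fab. Incubate overnight, run size exclusion, and image comparable particle numbers, noting any disassembly. The fresh vaccine-trimer complex shows whether resampling alone changes a call, which matters because evidence on how often responses are missed is sparse.

Count an animal as already responding if either probe shows fusion-peptide Fabs. Check the remainder by competition or epitope-mutant binding, and allocate from that revised list. Record their baseline as undetected with these probes, and use the same pair after the boost.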